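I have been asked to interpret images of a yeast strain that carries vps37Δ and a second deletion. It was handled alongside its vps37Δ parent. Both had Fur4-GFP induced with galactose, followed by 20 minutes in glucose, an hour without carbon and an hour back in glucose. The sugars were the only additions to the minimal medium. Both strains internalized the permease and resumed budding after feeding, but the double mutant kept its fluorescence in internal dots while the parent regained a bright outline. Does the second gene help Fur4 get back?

Before blaming a gene for a failure to return, I should ask whether the handling could have caused it. That happens when cycloheximide is used to stop new synthesis, because the drug keeps internalized Fur4 inside even in a vps37Δ background. These cultures received only sugars, and synthesis was limited by glucose repression. There is no drug effect to untangle, and the parent's bright outline shows that the conditions allowed recovery.

I can read the images in the ordinary way. For each cell, I will subtract background and divide the fluorescence at the outline by the total fluorescence. I will then calculate how much that fraction rises between the end of starvation and the end of feeding in each strain, treating independent cultures as the replicates. Since both strains started budding again, a general failure to revive is an unlikely explanation.

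If the numbers agree with what I see, I will report that the second gene is needed for efficient return of Fur4 in this background. Restoring the gene on a plasmid is the usual confirmation.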